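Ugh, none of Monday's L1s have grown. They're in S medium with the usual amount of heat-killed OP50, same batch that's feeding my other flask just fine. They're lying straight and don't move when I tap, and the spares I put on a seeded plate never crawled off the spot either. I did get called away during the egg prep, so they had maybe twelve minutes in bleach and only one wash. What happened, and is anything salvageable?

They're dead, almost certainly from the egg prep. Straight, unresponsive larvae that can't leave the spot on a seeded plate won't recover, and your other flask clears the food. Since they got as far as hatching, the likeliest killer is bleach and hydroxide left after the single wash, with the twelve minutes damaging the embryos as well.

Discard that flask. Check the seeded plate for tracks tomorrow if the strain is precious, but use any survivors only to recover the line. Your quickest replacement is the healthy flask, if it's the same strain, as soon as it has gravid adults. Otherwise, chunk an old stock plate onto fresh food, which should give you adults in about three days, or thaw a vial.

For the next prep:

1. Have the M9 and centrifuge ready first, and set aside some adults on a seeded plate as insurance.
2. Use a fresh mix of about 1% sodium hypochlorite and 0.5 M NaOH, final concentrations. Shake, check every minute or so, and stop when most adults have broken open, usually at four to six minutes.
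3. Fill the tube with M9 straight away, spin at about 1,200 g for a minute and remove the liquid. The bleach keeps working during the spin.
4. Wash at least three more times with 10 to 15 mL of M9, resuspending the pellet fully each time.
5. Hatch overnight in a fresh tube of M9 at 20 °C, rocking with plenty of air space.
6. Check a drop before adding food. Most eggs should have hatched and nearly all the L1s should be thrashing. Many unhatched eggs suggest overbleaching, while dead hatchlings suggest carryover. If they die despite thorough washing, replace the buffer and use detergent-free tubes.

If you're called away again, hand the tube to someone or take two minutes to dilute, spin and refill with M9. The eggs will tolerate a short wait there until you can finish washing.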